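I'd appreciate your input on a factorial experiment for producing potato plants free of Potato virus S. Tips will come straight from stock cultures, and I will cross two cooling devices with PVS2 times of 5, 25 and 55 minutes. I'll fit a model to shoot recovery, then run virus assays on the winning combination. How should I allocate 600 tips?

All your exposures are ordinary or short, and your donors get no pretreatment. Expect virus S to persist throughout that range, so your model would optimize the recovery of infected plants.

Spend the tips on shoots grown for four weeks with 100 mg/L ribavirin, freezing after 60 minutes of PVS2. Without pretreatment, you would be left comparing your usual time with 135 minutes, which sacrifices at least 95% for a weakly supported chance of clearance. Split the pretreated tips between devices, assay both groups, and choose whichever yields more plants that remain negative on greenhouse retesting.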